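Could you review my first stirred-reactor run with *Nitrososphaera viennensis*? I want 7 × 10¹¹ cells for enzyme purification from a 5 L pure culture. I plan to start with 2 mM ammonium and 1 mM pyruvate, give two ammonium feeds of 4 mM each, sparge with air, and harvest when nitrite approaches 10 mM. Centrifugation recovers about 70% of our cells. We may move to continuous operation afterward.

The change that matters most is to feed pyruvate along with the ammonium. These cells fix CO2, but they rely on pyruvate to scavenge peroxide, and that reaction uses it up. With only 1 mM, growth could end well before harvest while nitrite still reaches your target.

1. Add 2 mM pyruvate with each feed, making 5 mM for 10 mM ammonium. Always supply at least half the cumulative molar ammonium. The evidence for this exact proportion is thin, so let counts confirm it. Check regularly for bacteria, which pyruvate encourages.
2. Sparge with air containing 0.5% CO2, at pH 7.5. Plain air slows growth, probably by stripping CO2, while 2% can leave more ammonium unused.
3. During early growth, calculate yield as the change in cell density divided by the change in nitrite. Expect about 3–3.5 × 10⁷ cells/mL per mM.
4. Measure cells after each feed and before harvest. For speed, you can use fluorometry of extracted DNA, calibrated against qPCR.
5. If density stalls while nitrite rises, check your additions, restore the pyruvate and recount. Do not wait for oxidation to slow.
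6. Calculate harvest volume as cells needed ÷ (measured density × recovery). At 3 × 10⁸ cells/mL, you need about 3.3 L. If pyruvate fell behind and you cannot count, use the last measured density.

For continuous operation, recalibrate yield at every dilution rate, because a batch value can underestimate cells there. About 0.035 per hour is a reasonable target with 2 mM feed, but with 10 mM feed even 0.01 per hour may leave half the ammonium unused. Wall biofilm can also disguise washout and spoil kinetic estimates. To detect it, drain, rinse and refill with sterile medium. Prompt nitrite formation means that cells are attached.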